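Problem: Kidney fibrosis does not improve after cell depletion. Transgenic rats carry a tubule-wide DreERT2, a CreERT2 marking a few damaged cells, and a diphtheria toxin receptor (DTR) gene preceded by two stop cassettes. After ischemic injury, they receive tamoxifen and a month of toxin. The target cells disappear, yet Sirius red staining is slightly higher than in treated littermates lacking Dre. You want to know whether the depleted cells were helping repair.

Calling these cells protective could blame their loss for damage done elsewhere. Dre removes one stop throughout the tubules, and any leak past the other could expose that whole population to repeated toxin injury. Your Dre-negative rats are spared this.

Repeat the comparison against littermates carrying only tubular Dre and DTR, matching ischemia, tamoxifen and toxin exactly. Report that the Cre allele is unmatched. Leak remains a proposed explanation, so test it by giving uninjured, tamoxifen-treated rats of that genotype toxin or vehicle and comparing tubular death and collagen.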